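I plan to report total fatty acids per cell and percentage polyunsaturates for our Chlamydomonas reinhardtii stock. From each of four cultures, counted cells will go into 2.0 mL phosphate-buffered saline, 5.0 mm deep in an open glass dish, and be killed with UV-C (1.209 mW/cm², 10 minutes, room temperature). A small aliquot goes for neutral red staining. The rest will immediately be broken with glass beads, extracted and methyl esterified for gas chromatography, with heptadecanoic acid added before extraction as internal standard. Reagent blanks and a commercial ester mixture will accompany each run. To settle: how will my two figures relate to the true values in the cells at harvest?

UV-C kills mainly through absorption by nucleic acids and proteins. The unconjugated double bonds of algal fatty acids barely absorb at 254 nm, and the cells contain no different kind of polyunsaturate in bulk that would absorb strongly. Could indirect oxidation still matter? The dose is about 0.73 J/cm², enough to generate some reactive oxygen, but shifting these figures would require peroxidation of a sizeable share of the whole fatty acid pool. Carotenoids and tocopherol restrain those chain reactions, and ten minutes at room temperature followed by immediate extraction leaves little time for them to spread. Any loss should be slight, probably within the scatter of cell counting and chromatography.

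Cells are counted before irradiation and the suspension is extracted whole, so leakage from dead cells loses nothing. Heptadecanoic acid corrects for handling losses, and the ester mixture establishes peak identities and detector response.

Both figures should therefore be close to the true values at harvest. Calculate fatty acids per cell using the number of cells remaining after removal of the staining aliquot.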